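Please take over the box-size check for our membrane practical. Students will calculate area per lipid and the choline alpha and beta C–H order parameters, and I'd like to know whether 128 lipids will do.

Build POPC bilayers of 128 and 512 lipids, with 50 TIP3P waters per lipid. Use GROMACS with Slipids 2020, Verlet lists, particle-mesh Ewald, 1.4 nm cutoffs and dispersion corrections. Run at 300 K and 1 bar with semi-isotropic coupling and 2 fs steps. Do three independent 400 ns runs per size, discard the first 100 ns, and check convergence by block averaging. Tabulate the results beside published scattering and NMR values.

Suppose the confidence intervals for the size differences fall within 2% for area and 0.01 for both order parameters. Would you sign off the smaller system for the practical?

Area per lipid comes from the lateral box dimensions, so I first want to know what besides lipid packing could move it. A larger bilayer supports longer undulations, which shrink its projected area and could offset a real packing difference. However, these patches are only roughly 6.5 and 13 nm across, and at POPC's stiffness I would estimate a projection effect of roughly one percent or less. That leaves little room for a misleading cancellation, and students will be calculating projected area anyway.

The order parameters respond to the orientation of C–H bonds relative to the bilayer normal. Could the sizes agree simply because both remember similar starting conformations? Choline torsions and headgroup orientations relax over roughly nanoseconds to tens of nanoseconds, while each independent run contributes 300 ns after equilibration, with block averaging to expose drift. POPC is also comfortably fluid at 300 K, and 50 waters per lipid hydrate it fully. Noise would widen the intervals, making your limits harder to meet.

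I also wonder whether agreement is too easy because the alpha and beta values are small, roughly a few hundredths in magnitude. A margin of 0.01 is a noticeable fraction of that, but it is comparable to the uncertainty in comparing with NMR, so a smaller shift is unlikely to change the lesson. Force-field error could move both sizes away from experiment together, but your table would reveal that, and adding lipids would not cure it. The cutoffs and dispersion correction suit Slipids, and 1.4 nm is well below half the smaller box width. Periodic boundaries do substantially affect lateral diffusion, but the students are measuring equilibrium structure.

Given those intervals and satisfactory block averages, I would sign off 128 lipids and go ahead as planned. I am confident that the risk of box size misleading students about these quantities, under these conditions, is low.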